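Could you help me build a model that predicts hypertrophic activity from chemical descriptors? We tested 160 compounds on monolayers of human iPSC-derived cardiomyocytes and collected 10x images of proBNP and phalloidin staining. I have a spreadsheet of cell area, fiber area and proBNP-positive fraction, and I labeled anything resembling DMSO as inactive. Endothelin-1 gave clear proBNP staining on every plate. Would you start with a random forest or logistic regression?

In these cells, compounds that lift NPPA or NPPB mRNA two- to fivefold can look negative by both proBNP and 10x morphology. Either model could therefore learn from false negatives. Even endothelin-1 can give unchanged cell size and roughly 20% less fiber area, although staining brightens by about a third.

Rebuild the labels first.

1. Retest all 160 by qPCR, since checking only positives recovers no misses. Expose cells at least 30 days old to nontoxic doses for 24 hours, serum-free.
2. Include DMSO, endothelin-1 and a moderate control, 10 nM bryostatin-1, ideally in four or five differentiations.
3. For each gene, subtract the mean ACTB and 18S Cq to obtain ΔCq, then calculate 2^−(ΔCq compound − ΔCq DMSO).
4. Assign a negative label only when both controls respond and both upper confidence bounds lie beneath a cutoff derived from DMSO variation. Keep uncertain compounds out of training until retested.

Imaging sensitivity is poorly established across lines, so check yours with bryostatin-1. Then start with penalized logistic regression, and describe its output as predicted signaling, since transcripts don't establish growth.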